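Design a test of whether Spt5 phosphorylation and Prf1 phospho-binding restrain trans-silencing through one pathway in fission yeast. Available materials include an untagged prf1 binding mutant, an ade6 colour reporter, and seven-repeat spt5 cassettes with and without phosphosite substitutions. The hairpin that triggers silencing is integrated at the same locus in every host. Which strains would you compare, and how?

Model answer. Variable hairpin dosage from plasmid loss is no concern, because the trigger is integrated.

The cassettes, though, share a departure from wild type. Matching a control for such a departure reveals its effect alone, but cannot reveal whether it changes how two other mutations interact.

Both cassettes lack eleven of Spt5's eighteen repeats. In a related assay, triggered by a pericentric ade6 copy instead of a hairpin, the unsubstituted one gives no silencing, and the substituted one resembles its full-length counterpart. Yet adding the Prf1 mutation to the latter produces strong synergy there, falsely suggesting separate pathways, and the same could happen with your hairpin.

Array shortening must be counted as a mutation capable of turning epistasis into synergy. Synthesize an eighteen-repeat allele with every phosphosite substituted and place it at the endogenous locus. Compare eight strains, covering both lengths, both site states and both prf1 alleles, in biological replicates. At each length, given negligible background, compare the double with a + b − ab for independence and max(a, b) for epistasis, where a and b are the singles' frequencies. Report the uncertainty, and base the assignment on eighteen repeats.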